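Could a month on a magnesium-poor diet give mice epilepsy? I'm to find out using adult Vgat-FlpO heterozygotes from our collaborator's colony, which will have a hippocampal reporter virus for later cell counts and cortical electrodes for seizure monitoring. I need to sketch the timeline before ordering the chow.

I could end up blaming the diet for seizures these mice already have. In one C57BL/6N colony, about half of adult carriers seize after such surgery alone. Our collaborator's colony is an open question, so I'll borrow a precaution from ablation work, untried for diets. After a fortnight's recovery, everyone gets a week of continuous video-EEG on normal chow. Identically operated carrier littermates then stay on that chow, recorded throughout. Should any mice seize before the switch, I'll compare changes between groups and conclude at most that the diet made epilepsy worse.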